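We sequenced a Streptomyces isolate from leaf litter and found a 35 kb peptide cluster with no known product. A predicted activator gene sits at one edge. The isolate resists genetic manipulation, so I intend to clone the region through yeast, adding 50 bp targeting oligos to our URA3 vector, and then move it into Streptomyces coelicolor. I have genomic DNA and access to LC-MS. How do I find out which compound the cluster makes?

You will compare hosts with and without the cluster, but that depends on obtaining a complete clone. Your 50 bp hooks could stall the project there, as they sometimes recover nothing. Their usual slot between the ADH1 promoter and URA3 takes only about 130 bp, and giving up counter-selection lets empty plasmids dominate. I would therefore surround the cassette with long arms.

1. Define the region to include everything upstream that the outermost genes need. Take special care with your activator, since losing part of its promoter could leave you with no product to detect.
2. Make a PCR product of about 1 kb from each edge. Both must fall on the same genomic restriction fragment as the cluster.
3. Use overlap PCR to strip any stuffer from the cassette, leaving a short linker between promoter and URA3. It needs a restriction site that occurs nowhere else in the construct, for example PmeI.
4. Into a cassette-free shuttle backbone suited to your final host, overlap-assemble the left arm, promoter, linker, URA3 and right arm, in that order. Orient the arms as in the genome.
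5. Open the linker site, and add 0.1–0.2 µg vector and 2–4 µg digested genomic DNA to spheroplasts. Plate with backbone selection and 1 mg/ml 5-FOA. Self-closed plasmids express URA3 and are eliminated. The arms recombine despite being set back from the break, and true captures shed URA3.
6. Confirm the two ends and the center by PCR, then restriction-map the plasmid. The design has been tried on few clusters, so do this even for a lone colony. Should most be empty, test whether the uncut vector confers 5-FOA sensitivity.
7. Transfer a verified clone and a backbone control into S. coelicolor, and grow replicate cultures side by side. LC-MS features found consistently and only with the cluster are your candidates for isolation.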